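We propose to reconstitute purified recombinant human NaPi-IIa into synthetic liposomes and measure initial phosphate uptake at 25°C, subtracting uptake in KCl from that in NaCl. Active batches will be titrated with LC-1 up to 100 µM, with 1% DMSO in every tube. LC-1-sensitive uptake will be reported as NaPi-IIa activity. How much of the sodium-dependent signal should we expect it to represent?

Solvent won't explain any difference, because DMSO is matched throughout. I did consider the reliance on a lone inhibitor, which misleads whenever it also alters another route contributing to the signal. In neurons, a chloride channel blocker can even raise internal chloride, probably because it depolarises the cell and increases entry elsewhere.

In human kidney vesicles, LC-1 also blocks NaPi-IIb and IIc, adding roughly 20–40 percentage points to the apparent NaPi-IIa share and making the selective BAY-767 necessary. That error requires the other transporters to be present, and your liposomes contain only NaPi-IIa. Expect inhibition to approach the whole sodium-dependent signal, to the extent that soluble doses achieve full block. Proceed with LC-1, and label the sensitive uptake as proposed.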